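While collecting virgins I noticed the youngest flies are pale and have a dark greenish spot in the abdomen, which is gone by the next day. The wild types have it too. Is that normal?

Yes, that's completely normal. The spot is the meconium, waste left in the gut from pupal development, which the fly passes within hours of emerging. The pale color is new cuticle that hasn't yet hardened and darkened.

It's also your best marker for collecting, since a female with a visible meconium is too young to have mated. Young males have it too, and their pale abdomens can look female, so check for sex combs on the forelegs or look at the genitalia.

Females without the spot can still be trusted if you cleared every adult from the vial within the last eight hours at 25°C, or about sixteen at 18°C. For an important cross, hold them for three or four days and check that no larvae appear. Eggs alone are fine, as virgins lay unfertilized ones.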